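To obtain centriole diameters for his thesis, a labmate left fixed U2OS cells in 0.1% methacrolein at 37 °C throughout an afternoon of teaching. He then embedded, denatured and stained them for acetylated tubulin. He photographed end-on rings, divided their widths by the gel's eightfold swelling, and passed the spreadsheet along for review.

Redo the anchoring on fresh coverslips for 7–10 minutes at the same concentration and temperature, washing promptly in PBS before gelation. Longer exposure keeps dense structures from expanding fully. Expect rings about 15% smaller by 20 minutes and a third smaller by three hours, so the spreadsheet probably understates their size badly. Going much shorter also reduces diameter. Because the window has limited support, confirm it by dividing the mean width of about 20 new rings by that marker's independently known native width. The answer should match the gel factor.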